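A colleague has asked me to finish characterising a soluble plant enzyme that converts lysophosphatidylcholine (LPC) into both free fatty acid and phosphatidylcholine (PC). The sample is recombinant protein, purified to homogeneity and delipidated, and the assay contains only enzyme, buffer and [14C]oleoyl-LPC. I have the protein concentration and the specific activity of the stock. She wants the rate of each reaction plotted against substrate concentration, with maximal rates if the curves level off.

The counts in this assay come from labelled chains that are either released into water or transferred to a second LPC. Converting them to amounts requires the specific activity of the LPC that the enzyme actually meets.

With microsomes, that would include the membranes' own LPC. I would have to allow for its dilution of the label, and keep my dose near that pool to avoid distorting the product split. Other membrane enzymes could also carry new PC into diacylglycerol. This sample, however, is a single delipidated protein. All the LPC comes from my pipette, so the stock specific activity applies and an ordinary substrate series is right.

1. I will prepare a broad range of LPC concentrations from one stock, in triplicate, with an enzyme-free blank at each concentration.
2. I will run short time courses at both ends of the range, choosing an enzyme amount and time that give linear product formation and consume less than about a tenth of the substrate.
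3. I will stop the reactions with acidified chloroform/methanol, extract the lipids and separate them by TLC beside standards.
4. I will count LPC, PC and free fatty acid, confirm that the label is recovered, and subtract the blanks from the products.
5. With S as the stock's counts per nmol, I will calculate fatty acid released as its counts divided by S. PC formed is its counts divided by 2S, since each molecule takes two chains from the stock.
6. I will divide by time and protein, plot both rates against concentration, and estimate maxima only where the data approach a plateau.

LPC forms micelles, so I will call any fitted constants apparent. If the balance of products changes along the series, that is part of the enzyme behaviour she asked me to describe. I can start the dilutions this afternoon.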